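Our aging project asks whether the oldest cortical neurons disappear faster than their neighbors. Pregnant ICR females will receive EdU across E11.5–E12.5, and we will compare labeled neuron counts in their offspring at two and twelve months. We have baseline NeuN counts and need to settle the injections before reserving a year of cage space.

Each data point requires both a labeled embryo and a reared pup, so yield scales as coverage × survival. Closer injections improve coverage only up to a ceiling, but survival can approach zero. At 15 mg/kg, four-hour spacing loses nearly all offspring in your window, compared with somewhat under half one day earlier. Therefore, give four such doses six hours apart, which allows rearing with about fivefold the label of one pulse. Since that schedule's survival rate remains unmeasured, count stillborn and abandoned pups in pilot litters before sizing the aging cohorts.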